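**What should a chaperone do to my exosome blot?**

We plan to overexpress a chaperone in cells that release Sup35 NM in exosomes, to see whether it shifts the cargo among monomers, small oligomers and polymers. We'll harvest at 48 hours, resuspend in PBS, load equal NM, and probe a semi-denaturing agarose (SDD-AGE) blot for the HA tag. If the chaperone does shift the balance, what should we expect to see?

**Best answer**

Possibly very little. You are following a target through several states, using a property that only some of them have. The other states are then underreported, and movement between states is easily misread. Bridges between germ cells in fetal mouse ovaries acquire the protein TEX14 gradually, so counting them by that marker turns maturation into an apparent rise in number.

For you, the property is being a sizeable SDS-resistant polymer. A large change in those should show. But small oligomers either come apart or separate poorly, so a shift between them and monomer could look like an inactive chaperone. I can't predict which way yours will push them.

Because exosomes can differ markedly in oligomers while giving the same SDD-AGE picture, lock the assemblies together before detergent reaches them. Incubate intact vesicles in 0.005% glutaraldehyde for 15 minutes at 37°C, stop with Tris, and blot from a 4–12% SDS-PAGE gel. Look for changes in bands at roughly two to five times the monomer mass. Run exosomes from cells with only soluble NM alongside. They can yield a diffuse smear, possibly from tight packing, that their lysate won't warn you about.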